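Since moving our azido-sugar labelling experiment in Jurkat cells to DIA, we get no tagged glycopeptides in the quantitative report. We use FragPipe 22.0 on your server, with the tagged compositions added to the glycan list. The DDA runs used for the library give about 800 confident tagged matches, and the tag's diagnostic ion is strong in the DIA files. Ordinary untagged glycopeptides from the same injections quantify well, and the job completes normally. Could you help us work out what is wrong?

Most likely, the tagged glycopeptides are being dropped at library export, since labelling and identification evidently work. FragPipe 22.0's default glyco-N-DIA workflow exports only modifications with UniMod identifiers, which your tagged glycans almost certainly lack. Adding compositions or DDA runs cannot bypass this. Follow a few strong matches from psm.tsv:

1. If they are absent from library.tsv, try extending the builder's UniMod table with the full tagged glycans, or use a builder that accepts arbitrary masses. Neither fix is guaranteed, so confirm that they reach both the library and the report.

2. If present, check their precursor and fragment masses, then DIA-NN's log for unknown modifications or skipped precursors. Declare the full tagged glycan masses with --mod, matching the library's names.

3. If they load, check DIA-NN's own report.tsv. Presence there implicates later filtering or annotation. Otherwise, check isolation window coverage and whether DIA collision energy matched DDA.

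Send us those files, the log and your glycan list. Skyline is the fallback for quantifying your existing runs.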